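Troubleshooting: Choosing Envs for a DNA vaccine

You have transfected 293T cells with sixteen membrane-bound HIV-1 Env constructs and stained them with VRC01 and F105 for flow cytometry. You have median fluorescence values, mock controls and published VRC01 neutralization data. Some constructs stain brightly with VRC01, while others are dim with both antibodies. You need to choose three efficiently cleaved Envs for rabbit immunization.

Do not shortlist by VRC01/F105 ratio yet. A well-expressed, cleaved Env can leave both signals near background because the glycan at position 197 shields the CD4 binding site. This can happen even when VRC01 neutralizes the corresponding pseudovirus, so your dim constructs may include good candidates.

1. Measure expression outside that site with 2G12 and PGT121. This is the most important change. Both are largely insensitive to cleavage, but an isolate can lack either epitope.
2. Titrate cleavage-dependent PGT151 and PGT145, and non-neutralizing F105, b6 and 39F. Do not substitute PG9, which can bind uncleaved Env equally well.
3. For each antibody separately, calculate (sample fluorescence − mock fluorescence)/(sample marker fluorescence − mock marker fluorescence). Set cutoffs with known cleaved and uncleaved controls normalized to the same expression marker.
4. Keep Envs with strong PGT151 and weak non-neutralizing binding, regardless of VRC01. Drop those with strong non-neutralizing binding, which are uncleaved or open. Mark expressed Envs that bind neither as unresolved. PGT145 binding supports cleavage, but its epitope can be absent.
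5. Compare retained and unresolved Envs with their own cleavage-defective mutants. Expression should hold steady while non-neutralizing binding rises, possibly only about twofold.
6. Immunoprecipitate plasma membrane Env with a cleavage-independent antibody that recognizes the isolate. Look for gp120 with little gp160 beside an uncleaved control. Shedding induced by soluble CD4 is supportive but does not measure the cleaved fraction.

Choose your three from the confirmed Envs. If one binds VRC01 poorly and carries the 197 glycan, replacing that asparagine with aspartate may restore binding. Check that quaternary antibodies still bind and 17b binding stays low.

The evidence for this approach is narrow and limited to clade B, so rely on your own controls and blots. It does not establish better immunization, and soluble versions need separate testing.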